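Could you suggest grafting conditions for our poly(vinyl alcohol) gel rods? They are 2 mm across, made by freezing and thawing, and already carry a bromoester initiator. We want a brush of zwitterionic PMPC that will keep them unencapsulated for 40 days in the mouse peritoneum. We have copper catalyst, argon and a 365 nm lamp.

The open choice is how far to take the treatment. Once a step has done its job, continuing it can damage the result. Thawing alone frees nuclei from frozen shrimp digestive gland, and adding the usual detergent can wreck them, probably because they are already exposed.

For your rods, a few nanometres of polymer can do the job. Growing micrometres gives perfect wetting, but can bring far heavier fibrosis than leaving them bare, probably by roughening them. You would lose the protection while believing you had maximized it.

Aim for a smooth brush of about ten units, which can prevent encapsulation. Use 500 mM monomer and 50 mM free 2-hydroxyethyl 2-bromoisobutyrate with your catalyst in water. Sparge for 30 minutes, irradiate for 20 hours and wash well. Look for surface phosphorus, because the contact angle will scarcely change. If roughness rises severalfold over bare gel, remake the batch with more free initiator.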